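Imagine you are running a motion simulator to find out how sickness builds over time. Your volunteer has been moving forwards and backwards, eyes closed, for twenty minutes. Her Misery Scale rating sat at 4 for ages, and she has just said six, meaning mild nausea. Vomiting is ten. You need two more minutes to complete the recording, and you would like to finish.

Stop the simulator and hand her a bag. Those four remaining points tell you nothing about how much time she has. She could be vomiting in half a minute, and her long plateau offers no protection. A standard accumulation model might reassure you, but it levels off by construction.

Your real decision came before she sat down: can this experiment tolerate vomiting? If it cannot, you end each run at the first report of five or above, or four for greater caution. Those cutoffs are untested, so promise nobody that they are safe. You also ask for changes the moment they happen.

If you choose six, expect something like a quarter of volunteers to retch or vomit over several visits. For single visits, multiply your numbers by 6–25%, and use the top figure for consent and cleanup.

These estimates are shaky and may differ with other people or motions. Check them in a pilot, and keep observing after the machine stops, or you will miss the events you need to count.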